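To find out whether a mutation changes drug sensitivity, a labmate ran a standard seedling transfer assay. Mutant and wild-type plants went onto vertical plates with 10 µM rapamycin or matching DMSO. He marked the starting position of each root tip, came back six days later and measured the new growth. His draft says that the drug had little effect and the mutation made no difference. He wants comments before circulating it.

These totals cannot support either statement yet. On solid medium, rapamycin may stop inhibiting roots after one or two days, perhaps because it precipitates. An effect lasting a third of the assay looks about a third as strong, and gaps between genotypes shrink with it.

I would repeat the experiment on fresh plates, marking every tip on the plate back at transfer and every 24 hours. One final scan with a ruler lets him trace the segments. For each genotype and day, he should calculate R = mean segment length on drug / mean segment length on DMSO. Cumulative lengths will not do, because they carry the early deficit forward and hide recovery.

The fading has been documented only narrowly, so his own plot of R against day should decide the analysis. If R returns towards 1, he should use one early window for both genotypes, probably the first two days, and test the genotype-by-treatment interaction on log growth, accounting for plate. If inhibition holds steady, his totals were adequate.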